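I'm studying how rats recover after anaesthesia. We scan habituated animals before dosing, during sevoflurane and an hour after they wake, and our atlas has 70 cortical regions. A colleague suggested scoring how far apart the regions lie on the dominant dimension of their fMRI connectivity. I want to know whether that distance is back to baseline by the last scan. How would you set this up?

Your main risk is mistaking an insensitive measurement for recovery. The distance you describe is principal gradient range, the largest minus the smallest score on the first diffusion map component. With few regions, the usual normalized angle kernel and 10% density can leave real state changes undetected.

I would register cosine at 10% density as primary, plus normalized angle at 10%, 50% and 90%. In BrainSpace, enter those densities as sparsity 0.9, 0.5 and 0.1. Denser cosine runs are worth including too, though the benefits may not add. One alpha, 0.5, is enough because it makes little difference.

Seven connections per region may leave a cosine graph in pieces and exaggerate its range. Inspect every graph, and move all scans to a higher density if any breaks apart.

For each configuration, establish whether sevoflurane reduces range, then estimate the remaining difference from baseline with a confidence interval. Show every standardized effect. Claim recovery only if the intervals exclude a meaningful deficit.

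I'm extrapolating from sparse monkey evidence, so check that your rats show a consistent direction across configurations.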